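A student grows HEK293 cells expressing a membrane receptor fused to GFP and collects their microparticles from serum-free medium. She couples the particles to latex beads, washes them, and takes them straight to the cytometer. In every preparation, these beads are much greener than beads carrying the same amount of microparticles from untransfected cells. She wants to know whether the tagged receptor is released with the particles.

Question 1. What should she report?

She should report that the receptor's GFP tag is present in the particle preparation, using the comparison she already has.

Question 2. When can a fluorescence shift on microparticles mislead?

It can mislead when it comes from an antibody, which may stick to particles lacking its target more than an isotype does. That antibody must then be tried on identically processed particles from antigen-negative cells.

Question 3. Does that concern apply here?

No. She added no antibody, and the signal comes from GFP itself. Her untransfected sample already accounts for bead and particle autofluorescence.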